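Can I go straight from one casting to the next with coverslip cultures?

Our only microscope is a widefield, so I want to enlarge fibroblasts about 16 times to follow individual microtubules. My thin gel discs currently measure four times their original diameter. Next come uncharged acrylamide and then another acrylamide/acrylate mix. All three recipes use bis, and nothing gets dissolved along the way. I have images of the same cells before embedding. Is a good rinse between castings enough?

**Best answer:** A rinse only clears what is loose. Your discs also contain bis molecules attached by one end, with a reactive vinyl group at the other. New chains can incorporate those ends, stitching the gels together and potentially making expansion smaller or patchier. Thin discs have this chemistry just as tissue blocks do.

Use those ends up while there is no monomer around. Give the discs 2.5 hours at 37 °C in 0.2% ammonium persulfate plus 0.2% TEMED in pure water, shaking gently. Follow with two half-hour water washes, the first at 37 °C and the second at room temperature, so carried-over initiator doesn't gel your next solution.

Do this twice: once before the uncharged gel, and again after it, since it leaves reactive ends too. Keep that middle gel, or the final monomer soak will roughly halve your discs' width. If you have already stained, check brightness after treatment.

Some protocols work without this step, and its separate contribution is uncertain. Leave a sister coverslip's gel untreated, align both to your original images, and compare scale, warping and microtubule breaks.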